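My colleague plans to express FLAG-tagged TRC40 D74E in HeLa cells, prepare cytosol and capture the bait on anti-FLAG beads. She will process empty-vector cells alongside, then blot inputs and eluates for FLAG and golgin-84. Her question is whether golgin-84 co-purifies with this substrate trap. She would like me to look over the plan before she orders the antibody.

Golgin-84 can mislead when its retention on TRC40 with aspartates in the groove is read as background or binding elsewhere. That situation calls for a parallel mutant with lysines at the same positions, which reduces its binding. Here, however, she is asking only about co-purification. She uses no groove mutant to reject partners and assigns no binding site, so empty vector is the right comparison. With comparable inputs and good bait recovery, clear enrichment over that control answers her question. She should order the antibody and proceed as planned.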